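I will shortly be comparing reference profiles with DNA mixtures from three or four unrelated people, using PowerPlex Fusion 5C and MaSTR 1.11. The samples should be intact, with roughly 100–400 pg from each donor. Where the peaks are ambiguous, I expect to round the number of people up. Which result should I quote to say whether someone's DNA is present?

Quote the Overall likelihood ratio, even though it is marked "sub-sub-source". Rounding up by one person too many hands non-contributors Simple ("sub-source") values of ten thousand or so to tens of billions, while Overall keeps them near 1 or below. Rounding down is no cure, because one too few makes Overall exclude most true minor or equal donors. Trying several counts is the first resort, though nobody can yet promise it helps with unknown mixtures. For ambiguous profiles, run each plausible count, give Overall, and say which conclusions change.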